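An exercise physiologist would naturally assume that fluid drunk, minus urine passed, is fluid retained. Yet a concentrated milk drink can leave unabsorbed carbohydrate holding water in the bowel. That water departs in stool while the formula counts it as kept, so the stronger drink is flattered.

Now go to the shore, where ecologists estimate seaweed mass from length and girth. Mussels settle among the shoots and fatten the bundle, and a good year for mussels looks like a good year for seaweed. In each case the measurement includes something extra, and the extra varies with the very conditions being compared.

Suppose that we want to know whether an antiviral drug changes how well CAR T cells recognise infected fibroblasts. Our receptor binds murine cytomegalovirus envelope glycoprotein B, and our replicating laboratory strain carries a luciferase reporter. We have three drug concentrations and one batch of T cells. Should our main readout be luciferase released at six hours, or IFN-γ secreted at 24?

Ask which number has room for an uninvited contributor. IFN-γ does, because it reports receptor triggering wherever the antigen sits. The infected cells are our seaweed, and free virus particles are our mussels. And just as the drink changes stool water, the drug changes particle numbers. Untreated wells could read especially high, and we would accuse the drug of hiding cells that remain perfectly visible.

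Virions alone can switch on a CAR against this protein, so cytokine that tracks infection doesn't prove that cells were recognised. Choose luciferase. At each drug concentration, divide the supernatant signal by that from matching infected wells without T cells. A rise beyond non-transduced controls indicates lysis, which you should support by staining unpermeabilised targets. Stool water can be weighed and deducted, but our two stimuli may not be additive. So test virions separately, without targets: 50,000 T cells, zero and 0.5–8 infectious units per cell, and cytokines at 24 hours, with irrelevant-CAR and non-transduced cells alongside.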